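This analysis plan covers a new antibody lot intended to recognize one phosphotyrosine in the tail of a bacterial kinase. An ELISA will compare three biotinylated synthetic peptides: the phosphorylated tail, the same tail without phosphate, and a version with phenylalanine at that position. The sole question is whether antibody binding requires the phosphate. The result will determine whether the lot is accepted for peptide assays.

The phenylalanine peptide will be analysed as an ordinary negative control. Such substitutions become risky when a protein's function is used to infer what phosphorylation does. Certain tail substitutions in Vibrio cholerae VpsO, for example, lower polysaccharide output even though inactivating the kinase raises it. Here the endpoint is antibody binding, with no biological output to interpret, and the unphosphorylated tyrosine peptide is on the same plate.

Equal molar amounts of each peptide will be captured in triplicate streptavidin wells and probed with an antibody dilution series. Wells without peptide will supply the background to subtract, and wells without primary antibody will reveal binding by the detection reagent. Each control will be expressed as a fraction of the phosphopeptide signal at dilutions below saturation. The plate will be repeated on a second day.

No kinase or phosphatase mutants are needed. We will accept the lot if the phosphopeptide gives a clear, concentration-dependent signal and both control peptides stay near background.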